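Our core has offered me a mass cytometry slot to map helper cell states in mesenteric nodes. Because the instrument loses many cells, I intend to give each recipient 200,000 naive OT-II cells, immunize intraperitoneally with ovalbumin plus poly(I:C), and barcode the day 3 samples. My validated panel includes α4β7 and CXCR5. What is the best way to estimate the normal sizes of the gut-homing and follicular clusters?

Counting cells per cluster will describe those mice accurately, but it will probably overstate normal early gut homing. Raising the input from 5,000 to 50,000 or more increases the α4β7+ proportion on day 3, even though you might expect crowding to suppress it. This happens in the animal, so changing the detector cannot remove it.

Spend some barcodes on inputs of 5,000, 50,000 and 200,000, each harvested on days 3 and 5 after identical immunization. If instrument losses make the lowest input unreadable, run the whole dose comparison by fluorescence cytometry.

Apply common gates, then subtract the lowest input's positive percentage from each higher input's, for every marker and day. Plot these differences with confidence intervals. Expect an α4β7 surplus that disappears by day 5, with no detectable change in CXCR5+ or CXCR5+α4β7+ frequency. Whether your other markers depend on dose is unknown, so examine them too.

Build the map from the smallest input that fills your clusters adequately. If that is still large, present the early gut-homing cluster as dose-dependent, beside its low-dose control.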